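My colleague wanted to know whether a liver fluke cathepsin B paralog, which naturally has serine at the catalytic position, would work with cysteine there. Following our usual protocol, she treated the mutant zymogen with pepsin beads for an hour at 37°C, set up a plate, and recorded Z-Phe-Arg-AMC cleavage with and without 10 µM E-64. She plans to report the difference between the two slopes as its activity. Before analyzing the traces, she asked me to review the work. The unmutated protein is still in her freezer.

Repeat the experiment with a short activation, read it at once, and make the unmutated protein the reference. A repaired paralog can digest itself quickly, so a warm hour may leave little to measure. Its remaining substitutions may also leave it poorly sensitive to E-64, in which case her subtraction would discard real activity.

She should treat both zymogens with pepsin beads at pH 4 and room temperature, sampling at perhaps 0, 1, 2, 5, 10 and 30 minutes. Each sample gets 10 µM pepstatin A, a spin and an immediate reading. A pepsin-only mock and an active relative belong on the same plate.

Rescue means that the mutant's initial rate reproducibly grows with processing and concentration while parent and mock stay at background. A gel must show surviving processed parent, and digestion of a protein with pepstatin present should confirm the call. Similar activity in the parent would suggest contamination.

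Evidence for E-64 resistance is thin, so she should titrate her own enzyme. Neither weak inhibition nor failed probe labeling would cancel a rescue.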